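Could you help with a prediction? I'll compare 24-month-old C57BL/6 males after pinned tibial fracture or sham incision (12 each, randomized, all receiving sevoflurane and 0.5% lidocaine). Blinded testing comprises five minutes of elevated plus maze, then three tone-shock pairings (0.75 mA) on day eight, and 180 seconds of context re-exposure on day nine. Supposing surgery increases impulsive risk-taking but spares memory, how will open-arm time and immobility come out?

Both readouts depend on movement, so I first want to compare the pace of recovery with the testing schedule. At eight or nine days an old mouse's tibia will not have united, but the pin stabilizes it, and walking generally resumes within a few days. A residual limp is plausible. Still, a maze arm is only roughly 30 cm long, so even at a slow 3 cm per second it takes ten of the available 300 seconds to traverse. That could reduce entries without preventing a preference for open arms. To inflate immobility by ten percentage points, soreness would have to add 18 seconds of complete stillness. That is possible in a poorly recovering animal, but slower walking, sniffing and head movements all count as movement, so I doubt it will dominate. Closed-arm entries and pre-shock immobility will provide a check.

Next I wonder about drug carryover. Sevoflurane and lidocaine clear over minutes to hours, against roughly 190 hours before conditioning, and both groups receive them. Neither should blunt the shock.

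Could freezing saturate? Three 0.75 mA shocks should condition robustly, and I would roughly expect immobility for 70 to 130 of the 180 seconds. Old C57BL/6 mice often hear tones poorly, but context learning does not require hearing the tone. A ceiling could conceal a subtle memory deficit, although under your supposition there is none to conceal. The maze also comes before the shocks, so conditioning cannot contaminate it.

I therefore expect the fracture group to spend more time in the open arms than the shams, while both groups show similar, substantial immobility on day nine, well above their pre-shock baselines. Greater open-arm time would fit increased risk-taking, though the maze alone would not distinguish that from reduced anxiety.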